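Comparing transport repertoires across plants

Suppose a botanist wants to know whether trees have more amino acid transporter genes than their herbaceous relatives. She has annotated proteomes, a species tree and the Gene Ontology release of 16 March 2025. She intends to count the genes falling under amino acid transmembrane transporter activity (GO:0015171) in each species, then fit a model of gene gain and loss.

The model will explain whatever was counted, so the counts must first be checked against the biological definition. Ontology links can be wrong even when every gene annotation is right, and stricter evidence filters cannot repair them. In this release, glutamate-gated ion channels (GO:0004970) descend from the chosen root, although their cargo is inorganic ions. An expansion of plant glutamate receptor-like genes could thus pass for an expansion of amino acid transporters.

Begin by listing the root and its is_a descendants. Read the definition of every term that contributes genes, asking whether an amino acid actually crosses the membrane. Trace each mismatch to its faulty link, and exclude the misplaced term with its entire branch. Then recount from direct annotations to the surviving terms, because previously propagated annotations may preserve the error. A gene with independent, valid transport support still counts.

Before fitting the model, break the counts down by family to confirm that receptors are absent and known permeases are present. How often other branches are misplaced is not established, so repeat the reading for each new class or release.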